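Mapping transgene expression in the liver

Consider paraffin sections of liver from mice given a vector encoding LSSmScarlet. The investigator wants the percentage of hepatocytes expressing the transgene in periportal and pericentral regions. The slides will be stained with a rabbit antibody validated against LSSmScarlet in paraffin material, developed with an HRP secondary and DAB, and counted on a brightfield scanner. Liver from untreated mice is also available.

A DAB image records where an antibody has bound, whether or not its target can still fluoresce. Peroxide blocking is a hazard when LSSmScarlet is located by its native emission, which even 0.3% H₂O₂ can eliminate in 15 minutes at room temperature. Here the protein is read solely by antibody under transmitted light, so only its epitope needs to survive. The usual block should be kept, because endogenous peroxidase activity in liver and residual blood can deposit misleading brown product.

1. Dewax and rehydrate the sections, then perform the antigen retrieval specified for the antibody.

2. Incubate in 3% hydrogen peroxide for 10 minutes at room temperature, or use the block given in the antibody's validated protocol. Rinse in three changes of PBS, for 5 minutes each.

3. Cover the tissue with 5% normal serum for an hour to reduce nonspecific binding.

4. Apply the primary at its validated dilution and incubation time. Wash, apply the HRP secondary, and wash again.

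5. Develop all slides in DAB for the same length of time. Rinse, counterstain with haematoxylin, dehydrate and mount.

6. Inspect the routine controls processed alongside. A known positive section confirms that the epitope is detectable after the whole procedure. Untreated liver reveals nonspecific staining, and a section without primary reveals background from the detection system.

7. Scan at uniform settings and set the positivity threshold using the negative controls. Sample fields around portal tracts and central veins by the same rule in every animal.

8. For each region, divide the number of DAB-positive hepatocytes by the total number of hepatocytes and multiply by 100. Summarise the values by mouse.

With satisfactory controls, these percentages can be interpreted in the ordinary way as the share of hepatocytes containing detectable transgene product.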